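You might think that more iron means a better harvest of magnetic particles from bacteria. Yet a worse extraction can score higher, probably because intact cells come through the purification, carrying unreleased particles and their other iron.

You might also trust a brightly dyed batch of virus-like particles, when stray membrane vesicles in the tube can hold nearly all the dye. Each time, we have measured a crowd and reported it as one member.

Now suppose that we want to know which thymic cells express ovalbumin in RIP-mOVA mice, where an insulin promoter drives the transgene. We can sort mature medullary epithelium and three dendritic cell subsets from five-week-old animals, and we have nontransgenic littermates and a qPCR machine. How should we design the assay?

Our crowd is all the transgene's RNA. We want the sense strand, but standard cDNA would include any antisense, our counterpart of the intact cells and vesicles. Expression could then look more widespread than it is.

Indeed, ordinary qPCR makes several RIP-mOVA subsets positive, dendritic cells among them, possibly for that reason. In RIP-OVAhi, only mature medullary epithelium is positive. You cannot read restriction off the promoter.

So split each population's RNA three ways for reverse transcription. Give one tube the reverse primer to copy sense, one the forward primer to copy antisense, and one no primer to measure self-priming. Count copies above background, and then check which cells hold sense RNA by in situ hybridization.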